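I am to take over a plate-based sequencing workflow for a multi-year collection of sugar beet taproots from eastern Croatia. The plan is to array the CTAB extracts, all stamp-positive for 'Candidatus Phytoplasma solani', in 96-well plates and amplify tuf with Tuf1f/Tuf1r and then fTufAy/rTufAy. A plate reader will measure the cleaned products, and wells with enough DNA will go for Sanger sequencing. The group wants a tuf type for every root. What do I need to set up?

The yield cutoff is where I would lose most of my data. Sequencing changes how I read the product, but it still depends on a nested PCR that gives little or nothing for almost half of infected sugar beet taproots in this region. On a plate with 90 samples, I should expect something like 40 to fall short. I must not label those extracts as spoiled, since most such extracts amplify for vmp1.

That makes a second plate part of the routine, and I will order its primers on the first day. After the standard PCR I will check the controls and band sizes, keep the clear products, and go back to the original extract for every weak or empty well. These get fusAF1/tufBR1 in round one and fusAF2/tufBR1 in round two. About nine in ten should come back.

Could I skip the first plate altogether? The semi-nested system is unproven as a sole assay, so I will keep the order. Nor will I write "primer mismatch" beside recovered wells, because recovery does not reveal why they failed.

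Next comes typing. I can distinguish tuf-a, tuf-b and tuf-d by digesting aliquots separately with HpaII and TaiI and running them on 8% polyacrylamide alongside references for all three. That will cross-check my sequence calls. I need tuf-d in the reference alignment too, as it can account for around three quarters of typed sugar beets. Only the sequences will separate tuf-b1 from tuf-b2, and I will look for tuf-b2 among tuf-b roots whose stamp genotype sits in the tuf-a cluster. Before alignment, I will trim the fusAF2/tufBR1 reads to the fTufAy/rTufAy region.

A few percent will probably fail both systems and vmp1. I will retain them as partial genotypes and reconfirm any new stamp sequence that stands alone. No root gets marked untypeable until it has been through the second plate.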